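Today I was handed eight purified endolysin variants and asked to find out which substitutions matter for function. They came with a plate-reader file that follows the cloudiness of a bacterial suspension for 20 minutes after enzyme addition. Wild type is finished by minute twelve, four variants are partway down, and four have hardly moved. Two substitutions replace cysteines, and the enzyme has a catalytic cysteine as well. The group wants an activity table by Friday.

I can't fill in that table from a window chosen to suit wild type. Lysis is often sigmoidal, and a weakened variant may do nothing visible for more than an hour, then lyse quickly and end up killing about as well as its parent. Early slopes would have me calling it dead.

So the essential change is to record for at least three hours, and longer if anything hasn't leveled off. I'll start the cells near OD 0.6, shake briefly every five minutes and read every minute, faster at first if wild type drops in too few points. Every protein goes in at the same concentration, since dose affects lag. Each buffer gets enzyme-free cells for the whole run, because they lose turbidity too.

Given the catalytic cysteine, I'll add parallel wells with 10 mM DTT. Rescue there won't prove the protein was oxidized, as DTT in the reaction can alter the lag even with pre-reduced enzyme.

After correcting for control decay, I'll fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], where A1 and A2 are the top and bottom plateaus, t0 is the midpoint and τ is the width. My table needs two columns, with wild type as the reference: lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ). An immediate drop gets "lag unresolved" and a directly measured steepest slope. I won't trust fits to unfinished curves, and a flat trace gets "no lysis" with the time and dose stated.

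I'll also inspect the raw traces, since correction can create apparent differences in final OD. Viable counts at about one and three hours, against time-matched controls, will separate delayed killing from lost activity. The late count alone would hide the defect.

This enzyme may have no long lag, and the three-hour figure rests on limited evidence. I can shorten later runs once I've watched the slowest variant finish.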